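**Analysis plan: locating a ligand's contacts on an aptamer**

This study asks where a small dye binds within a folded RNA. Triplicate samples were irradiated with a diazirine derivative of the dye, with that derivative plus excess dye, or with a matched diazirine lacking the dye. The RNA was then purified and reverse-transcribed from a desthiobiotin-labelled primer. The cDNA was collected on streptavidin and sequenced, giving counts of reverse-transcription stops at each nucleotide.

We will apply the standard analysis, dividing stops at each position by the reads reaching it and comparing the probe with the dye-free control. Positions with reproducibly increased stopping that declines with excess dye will be reported as candidate contacts. Desthiobiotin can create misleading background when it is part of the irradiated probe, since weak tag or linker contacts with RNA are then fixed covalently. In these samples it belongs to the primer and arrived after photochemistry had ended. No alkyne redesign, added click step or tag-specific correction is therefore required.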